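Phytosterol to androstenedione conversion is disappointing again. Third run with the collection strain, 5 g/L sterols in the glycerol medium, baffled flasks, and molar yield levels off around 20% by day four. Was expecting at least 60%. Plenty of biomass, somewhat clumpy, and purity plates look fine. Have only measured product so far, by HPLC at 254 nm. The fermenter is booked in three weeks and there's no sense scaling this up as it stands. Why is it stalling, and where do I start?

My best bet is that the cells can't reach much of the sterol, since at 5 g/L it cakes together with clumpy biomass. But 254 nm barely sees sterols, so you can't yet distinguish poor conversion from product loss. Start with a mass balance: extract whole flasks with ethyl acetate on days two, four and seven, and run GC with an internal standard for sterols and products. TLC with acid charring gives a rough answer today.

1. If most of the sterol remains, suspect poor availability. Heat and sonicate or homogenize it with Tween 80 (about 0.1 to 0.3% final), or add hydroxypropyl-beta-cyclodextrin at one to two moles per mole of sterol, roughly 17 to 35 g/L.
2. If sterol is gone and little replaces it, the strain is degrading the rings. Confirm by giving washed, sterol-grown cells androstenedione and following it for 24 to 48 hours. Harvesting earlier and staying near 30 °C may help, but the real fix is a strain lacking the relevant KstD and Ksh activities.
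3. If other steroids accumulate, you have a selectivity problem. Check against standards for androstadienedione, testosterone and the partly cleaved product 4-HBC. Check the accession too, since NRRL B-3805 mainly makes androstenedione, whereas B-3683 mainly makes the dienedione.
4. If well-dispersed sterol still remains, look at oxygen and the medium. Fill flasks to only 10 to 15%, hold pH near 7 to 7.5, and measure glycerol at the stall, since plenty of biomass doesn't guarantee active conversion.

This week, run duplicate flasks of your current conditions, Tween, cyclodextrin, and cyclodextrin with a lower fill, alongside the product stability test. Also spike androstenedione into broth to check recovery, because it is poorly soluble and sampling only supernatant can understate your yield.

Order a fresh, proven producer now as a fallback, and use week two to repeat the best condition. If you aren't reproducibly near 50 to 60% by then, move the booking.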